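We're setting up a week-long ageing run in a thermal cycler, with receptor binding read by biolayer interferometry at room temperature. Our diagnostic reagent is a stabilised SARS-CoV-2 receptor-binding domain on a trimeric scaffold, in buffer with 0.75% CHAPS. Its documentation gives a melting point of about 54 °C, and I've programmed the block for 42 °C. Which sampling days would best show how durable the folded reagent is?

A decay rate from that program could pass off damage to half-unfolded protein as ordinary ageing. Your documented value looks like a detergent-free one. In 0.75% CHAPS, expect stabilised versions to melt near 43 °C, leaving little room even at 37 °C. The wild-type trimer similarly goes from about 49 to 37 °C and needs holding around 25 °C.

Before programming anything, melt your reagent in its full buffer, monitoring tryptophan fluorescence across 20–95 °C. Include a no-CHAPS tube, since the detergent's role is unconfirmed and shifts elsewhere vary in both sign and size. Any other protein or detergent will need its own scan.

Locate the maximum slope of the first transition in barycentric mean wavelength and subtract 10–12 °C. A midpoint of 43 °C suggests 31–33 °C, but go lower if unfolding has begun there.

Days 0, 1, 3 and 7 will do, each against a −70 °C reference. Early losses point to excessive heat. Your room-temperature readout permits refolding, so good binding alone cannot validate the block setting.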